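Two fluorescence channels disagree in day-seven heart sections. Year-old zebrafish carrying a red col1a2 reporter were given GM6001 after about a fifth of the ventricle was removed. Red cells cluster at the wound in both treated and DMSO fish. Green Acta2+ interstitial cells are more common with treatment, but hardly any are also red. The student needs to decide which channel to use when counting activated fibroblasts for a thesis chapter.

Use the red channel to find fibroblasts, and establish their activation with postnb and fn1a/b probes. Separate red and green populations are expected here. Fibroblasts in the resected zebrafish ventricle turn on those matrix genes without noticeably turning up acta2, and the additional Acta2+ cells under GM6001 fall outside the col1a2 reporter population. Counting green cells, or pooling the colours, could credit fibroblasts with an increase that is not theirs.

Verify green staining in vascular smooth muscle, then mask the vessels. Add nuclear and fli1a labels so that col1a2-expressing endocardium is not mistaken for fibroblasts. Tally about 650 cells per heart as red, green, both or neither, including uninjured and day-three hearts for comparison. Report both / (green-only + both) as the fibroblast share of Acta2+ cells.

One reporter is thin evidence of identity, so repeat the check with tcf21 or lineage tracing. In the chapter, call the green population "reporter-negative interstitial Acta2+ cells" and avoid "myofibroblast-like". Their origin, contractility and contribution to scarring remain unknown.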